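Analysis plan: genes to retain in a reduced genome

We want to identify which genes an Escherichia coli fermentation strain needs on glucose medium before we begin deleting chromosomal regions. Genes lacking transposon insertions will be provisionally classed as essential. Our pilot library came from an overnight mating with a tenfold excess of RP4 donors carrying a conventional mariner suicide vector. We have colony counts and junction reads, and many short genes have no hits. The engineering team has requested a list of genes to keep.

Essentiality calls will wait until the library is dense enough, because sparse libraries leave dispensable genes empty by chance. Deeper sequencing cannot recover mutants that died during mating. Our vector provides no entry exclusion, so repeated engagement by donors may have killed recipients through lethal zygosis. Raising donor input could thin the library further.

**Vector.** Our principal change will be to express RP4 trbK from the transferred DNA, using a promoter and ribosome-binding site active in the fermentation strain. Recipients can then limit further mating, which a gene confined to the donor would not achieve. We will eliminate CRISPR targets and remove or methylate restriction sites so that the DNA lasts long enough to be expressed.

**Placement.** We will build transposon-borne and backbone versions. The first is known to protect but leaves trbK in every mutant, where it could influence growth or subsequent RP4 crosses. The second better suits neutral insertions, although its presumably brief protection has not been demonstrated. We will adopt it only if it performs adequately.

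**Delivery check.** Both versions and the original will be mated at 1:1 and at our working ratio of 10:1, in triplicate, with identical recipient numbers and timing. Following donor counterselection, we will enumerate all recipients and those with insertions. Survival will equal the viable recipient count divided by that of a donor-free control. Donor-dependent losses rescued by trbK will indicate lethal zygosis. Residual losses will prompt a lower ratio or less mating time.

**Production.** Conditions will be ranked by mutants recovered per mating, since a frequency among survivors can look excellent after most cells have died. Exclusion may only stabilise yield, so we will next adjust transposase expression and verify gains from unique junctions.

**Gene calls.** Once additional independent matings contribute few new sites, we will flag genes with significantly fewer insertions than their available TA sites predict. Genes with too few sites will be reported as unresolved.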